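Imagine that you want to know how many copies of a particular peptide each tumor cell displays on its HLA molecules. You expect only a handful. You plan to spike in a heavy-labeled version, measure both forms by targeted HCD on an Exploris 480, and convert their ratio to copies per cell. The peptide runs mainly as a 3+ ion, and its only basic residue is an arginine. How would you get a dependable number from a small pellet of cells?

When a peptide ion has more charges than arginines, lysines and histidines combined, its best collision energy tends to be lower. Ours has three against one. Its optimum could even be in the mid-teens, while the default normalized energy is 30.

Now, you may say that the heavy standard corrects for poor fragmentation. It does keep the ratio fair, but it cannot rescue natural fragments that have sunk into the noise. At a few copies per cell, that decides whether you get a number at all.

So first infuse the synthetic peptide. Walk each charge state from 4 to 42, two units at a time, collecting five scans per energy in shuffled order. Ignore fragments shorter than three residues, and ask where the fifth strongest has its highest average. Don't just subtract ten from the 2+ optimum, because the shift varies. Then apply the measured energy to both light and heavy forms, and calibrate there. Multiply the light-to-heavy ratio by the molecules spiked, correct for recovery, and divide by the number of cells.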